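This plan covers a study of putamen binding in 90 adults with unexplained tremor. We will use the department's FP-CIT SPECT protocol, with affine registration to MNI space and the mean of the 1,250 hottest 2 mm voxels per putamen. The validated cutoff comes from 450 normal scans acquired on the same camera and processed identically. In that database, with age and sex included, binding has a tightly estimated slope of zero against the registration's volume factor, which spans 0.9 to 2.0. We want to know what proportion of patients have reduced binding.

We will keep the 1,250-voxel count and apply the department's existing cutoff.

A fixed count needs attention when normal binding ratios climb as heads get smaller, as they do on some setups after affine normalization. That appears as a positive slope against DET, the factor by which registration multiplies volumes, and scaling the count by DET^0.6 is one way to reduce it. Our normal database shows no such slope across a wide range of head sizes, on the camera and with the processing that our patients will share. There is no trend here to remove, and scaling could introduce one in the opposite direction.

Each scan will be registered as usual, and reference uptake will be measured as it was for the database. We will calculate the specific binding ratio for each putamen as (mean of the hottest voxels / reference uptake) − 1 and take the lower side. Patients below the cutoff will be classed as having reduced binding, and we will report their proportion with a 95% confidence interval.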